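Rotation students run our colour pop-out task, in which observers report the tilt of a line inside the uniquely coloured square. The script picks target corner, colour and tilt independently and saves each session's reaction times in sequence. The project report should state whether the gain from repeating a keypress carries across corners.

Most students first compare consecutive trials, which can miss transfer that emerges only from older keypresses.

1. Model key repetition by corner relation across eight lags jointly, adjusting for colour, so that delayed gains can show.
2. Estimate cross-corner gains for lag one and a preselected older window. Denying transfer requires both intervals to exclude a worthwhile gain.
3. Compare full, zero and distance-weighted transfer by AIC, because carryover may be partial.
4. Plot predictions against observed gains by lag, since delayed transfer is not firmly established and rankings hide misfit.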